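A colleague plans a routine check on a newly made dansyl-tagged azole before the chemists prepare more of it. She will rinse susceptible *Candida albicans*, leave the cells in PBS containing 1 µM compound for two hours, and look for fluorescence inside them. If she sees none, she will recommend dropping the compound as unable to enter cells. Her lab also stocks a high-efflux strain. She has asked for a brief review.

An image like this records what a cell accumulates in one particular medium. A working coumarin azole at 1 µM would fail her test, since susceptible *C. albicans* stays dark in PBS, with glucose or without, yet labels in rich YPAD. The dansyl version might share that behavior. She should give growing susceptible and high-efflux cells 1 µM compound for two hours in each of PBS, PBS with 2% glucose, and YPAD, then image them identically against unstained controls. I recommend keeping the compound if any medium labels the susceptible strain and separates the two, with YPAD preferred.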